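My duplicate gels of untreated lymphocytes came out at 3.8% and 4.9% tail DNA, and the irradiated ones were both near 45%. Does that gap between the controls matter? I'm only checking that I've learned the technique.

No, that gap doesn't matter. A difference of 1.1 percentage points is ordinary variation between duplicate gels, especially when you score 50 to 100 comets on each. Both values are comfortably within the usual range for untreated lymphocytes, which is below about 10% tail DNA.

The low background shows that you're handling the cells gently, and the matching results near 45% show that you're detecting damage clearly and consistently. It looks as though you've learned the technique.

Before moving on to real samples, write down the unwinding time, electrophoresis time, voltage per centimetre, agarose concentration and buffer temperature, and keep them fixed. Include the same untreated and irradiated controls in each run so that you can spot any drift.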